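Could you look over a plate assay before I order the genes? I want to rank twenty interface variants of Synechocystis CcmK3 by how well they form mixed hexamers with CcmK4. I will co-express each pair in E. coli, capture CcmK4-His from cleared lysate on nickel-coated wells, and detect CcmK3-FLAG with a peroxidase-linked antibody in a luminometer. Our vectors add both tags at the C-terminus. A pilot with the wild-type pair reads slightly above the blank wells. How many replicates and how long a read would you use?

Change the parent construct before adding replicates. Put His on the N-terminus of CcmK4 and keep FLAG on the C-terminus of CcmK3. C-terminally tagged CcmK4 appears to be proteolysed, and its recovery drops when CcmK3 is present. Tagging both proteins at the same end can also weaken the partner signal. Your wells depend on the same tagged complexes as a column does, so longer reads will not restore the range you need for ranking variants.

The evidence comes from qualitative blots, mostly with four-histidine tags, and the size and cause of the same-end penalty are unknown. Check the design in your format as follows.

1. Express each protein alone with its short tag at either end, and examine soluble and insoluble fractions for extra bands. Keep CcmK3 even if it is insoluble, because CcmK4 can rescue it.
2. Co-express all four combinations of tag positions. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours.
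3. Include His-tagged CcmK4 with FLAG-tagged CcmK4 to show what efficient mixing looks like. Use a lysate lacking His-tagged bait to measure background.
4. Run nickel-captured material from each lysate on a gel. A luminometer cannot reveal clipped bait, and a dark well without bait says nothing about compatibility.
5. Choose the arrangement with abundant, intact bait and the strongest FLAG signal, and only then order the variants.

Expect the wild-type pair to read below the positive control, since the captured material includes CcmK4 homo-hexamers and most mixed hexamers hold just one CcmK3. Keep checking bait recovery across the variants, because an aggregating partner can drag it down. To establish that both proteins share a hexamer, isolate that species by native mass spectrometry and dissociate it into monomers. Incorporation into native shells would need separate evidence.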